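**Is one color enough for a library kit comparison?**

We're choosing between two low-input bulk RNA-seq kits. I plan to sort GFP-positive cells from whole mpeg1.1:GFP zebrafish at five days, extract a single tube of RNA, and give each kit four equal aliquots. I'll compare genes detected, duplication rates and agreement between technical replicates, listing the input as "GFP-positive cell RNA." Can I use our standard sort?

Yes, your standard sort suits this job. The time to worry is when someone wants a macrophage-specific bulk profile from these larvae. The GFP gate also collects other immune cells and cells with skin and collagen transcripts, so that person needs to count cell-type markers before sequencing. Otherwise, different mixtures could be read as different macrophage expression.

You are dividing one tube of RNA and describing it as GFP-positive cell RNA. Whatever cells contributed, both kits receive the same material, and none of your measures assigns a transcript to macrophages. A neutrophil transcript tests a kit perfectly well.

Collect live GFP-positive singlets, extract the RNA, and check its integrity. Mix it well before dividing it, and use an input amount typical of your future experiments. Sequence all eight libraries together, then downsample to equal read counts, since depth affects both gene detection and duplication. Apply the same detection threshold throughout.

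Go ahead with GFP alone, keep your sample label, and buy the kit that performs better on your three measures.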